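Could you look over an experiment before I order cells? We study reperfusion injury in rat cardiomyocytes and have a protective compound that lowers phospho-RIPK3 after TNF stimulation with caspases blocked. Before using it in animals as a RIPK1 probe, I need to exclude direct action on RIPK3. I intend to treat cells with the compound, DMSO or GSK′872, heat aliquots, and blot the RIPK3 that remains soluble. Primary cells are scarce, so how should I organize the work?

Save the cells and begin with recombinant rat RIPK3 and RIPK1 kinase domains. GSK′872 binds and inhibits purified RIPK3, but in mouse and human cells it leaves the endogenous protein's melting curve on top of vehicle, even at 20 µM. That evidence comes from few cell types and does not establish what happens in rat, but you should not budget on this control working. If it fails, a compound that hits both kinases could pass as your RIPK1 probe.

1. Mix 6–12 µg of kinase domain with SYPRO Orange in 25 µl. Prepare threefold dilutions of your compound from 30 µM, vehicle wells, and 30 µM GSK′872 wells to verify that rat RIPK3 responds. Heat from 25 to 80 °C at 1 °C per minute.

2. Discard readings after each fluorescence peak and fit a Boltzmann sigmoid for the melting temperature, Tm. Subtract vehicle and fit ΔTm = ΔTmax × C/(K + C), where C is concentration. K is an apparent affinity and may exceed the enzymatic IC50 more than tenfold.

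3. Confirm by measuring ADP production, starting with 10 nM RIPK3 or 200 nM RIPK1 and 10 µM ATP for four hours. Use 1 µM GSK′872 to define full RIPK3 inhibition, after checking that it suppresses the rat enzyme.

4. Spend your cardiomyocytes on RIPK1 engagement. Treat with 20 µM compound for one hour and heat for three minutes across 44–52 °C, adjusting to your vehicle curve. Try Nec-1s as the reference, since it works in mouse cells. With spare cells, you can test GSK′872 on RIPK3, starting at 49–57 °C.

If GSK′872 shifts and inhibits purified rat RIPK3 while your compound does neither, your compound probably spares that kinase domain. Your phospho-RIPK3 result cannot decide this, because blocking RIPK1 upstream lowers the same signal.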